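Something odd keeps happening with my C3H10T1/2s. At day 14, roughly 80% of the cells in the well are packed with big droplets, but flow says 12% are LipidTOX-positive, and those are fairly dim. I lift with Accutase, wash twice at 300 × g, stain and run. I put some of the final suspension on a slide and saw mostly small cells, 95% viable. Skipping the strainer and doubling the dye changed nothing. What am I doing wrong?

You're almost certainly pouring off the adipocytes with the washes. Some cultured adipocytes pellet, but day 14 C3H10T1/2s packed with big droplets can float at 300 × g, so your pellet holds mostly the small, lipid-poor cells you saw on the slide.

Go without washes next time. Stain with LipidTOX in the well for 30 minutes, rinse, lift in a small volume of Accutase and dilute with PBS containing 0.5% BSA and the usual dye concentration. Add Hoechst and a viability dye to distinguish live cells from free droplets. Use wide-bore tips and flick the tube just before and during the run, because the cells rise quickly. If you must wash, spin at 100 × g and withdraw the middle liquid, keeping both the top layer and pellet, since either alone would skew your percentage.

To confirm, look at a drop straight after lifting, then at both the very surface and the pellet after your usual first spin. Fat cells at the surface settle it. If they're missing before the spin, check whether they're still attached and need longer in Accutase, or have burst, leaving free oil, and need gentler pipetting.

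Once you recover them, lower the scatter and LipidTOX gains and widen the gate, since they may be off scale. Flow may still undercount the largest cells, so if you only need percent differentiation, imaging LipidTOX and Hoechst in the well is more reliable.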